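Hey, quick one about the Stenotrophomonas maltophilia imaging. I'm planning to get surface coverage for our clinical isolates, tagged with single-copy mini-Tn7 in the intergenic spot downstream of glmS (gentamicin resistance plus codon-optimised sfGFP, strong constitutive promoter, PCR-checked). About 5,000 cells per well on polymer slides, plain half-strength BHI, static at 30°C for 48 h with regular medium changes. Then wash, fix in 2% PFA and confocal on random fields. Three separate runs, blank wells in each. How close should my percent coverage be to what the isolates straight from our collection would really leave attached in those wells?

The coverage figure depends on tagged cells growing like their parents, remaining fluorescent, and being recorded where they attached.

At the growth stage, making sfGFP and the resistance enzyme could divert resources from biofilm formation. However, a single chromosomal copy typically costs roughly a few percent of growth rate or less, and the site downstream of glmS interrupts no gene. Going from 5,000 cells to tens or hundreds of millions takes about 13 to 16 doublings, so a 3% cost would delay that point by less than an hour. With 48 hours available, the population has ample time to become limited by space and nutrients instead. A substantial coverage difference would need a much larger burden or a specific adhesion defect, and neither is expected. The insertion is also stably inherited without gentamicin.

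Next, the protein must become fluorescent, which requires oxygen. Deep layers of a static biofilm could be dim, but maturation needs little oxygen, and medium changes and washing supply more. Moreover, coverage requires only that an occupied patch exceed the threshold, so moderate dimming matters little. The fluorescence of sfGFP also survives 2% PFA well.

Finally, washing removes loose cells, but it would remove them from the parental biofilms too, and the quantity sought is what remains attached. Bare matrix and lysed cells go uncounted, so the figure describes cellular coverage.

Percent coverage should therefore closely match what the untagged isolates would leave under the same handling, with any tagging effect probably smaller than the variation between runs.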